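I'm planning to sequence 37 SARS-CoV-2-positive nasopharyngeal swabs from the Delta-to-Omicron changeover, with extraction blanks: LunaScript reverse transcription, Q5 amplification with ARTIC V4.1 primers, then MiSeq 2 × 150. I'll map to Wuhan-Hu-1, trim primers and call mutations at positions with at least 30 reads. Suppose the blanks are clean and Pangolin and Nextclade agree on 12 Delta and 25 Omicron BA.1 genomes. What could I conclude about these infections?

Clean blanks argue against widespread contamination, and agreement between Pangolin and Nextclade is reassuring, although both read the same consensus sequences. What I'd think about is whether mutations under the primers could knock out amplicons and hide enough of a genome to mislead you. That can happen, particularly in Omicron's spike gene, but V4.1 added primers specifically to cope with BA.1, and the V4 design had already addressed the main Delta dropouts.

Suppose a few amplicons failed anyway. Each would cost roughly 1% of the genome, and positions below your 30-read threshold should be masked as N, leaving them unknown. Delta and BA.1 differ at dozens of positions spread across ORF1ab, spike, M, N and other genes. Losing a few stretches would remove some of those markers while leaving plenty, and it wouldn't supply the other variant's mutations. You would need to lose much of the genome before this distinction became doubtful, and that would be obvious in the routine quality output. So dropout could leave an individual mutation uncalled, but it wouldn't change these assignments.

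You could conclude that 12 of the infections (32%) were Delta and 25 (68%) were Omicron BA.1, taking each consensus as the dominant virus in that swab. Both variants were present among your patients during the changeover, with BA.1 about twice as common in this set, and you can report each genome's mutations at the positions that passed your threshold.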